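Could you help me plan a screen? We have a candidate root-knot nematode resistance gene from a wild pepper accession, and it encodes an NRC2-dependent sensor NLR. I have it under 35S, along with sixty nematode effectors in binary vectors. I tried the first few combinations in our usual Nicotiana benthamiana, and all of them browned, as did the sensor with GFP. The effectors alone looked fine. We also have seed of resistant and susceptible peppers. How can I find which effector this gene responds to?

Your pepper sensor may be activating N. benthamiana's own NRC helpers, which would mask any response to an effector. I would not count on a weaker promoter to fix that. Plan to take those helpers away and provide one that stays quiet with your sensor.

Begin by growing nrc2/3/4 knockouts next to your usual plants. Meanwhile, clone the NRCs of your pepper and their N. benthamiana counterparts under 35S. Put the sensor alone into both genotypes. Browning restricted to wild type implicates the resident helpers and means you should screen in the knockout, because they would still fire beside an added pepper NRC. If the knockout browns too, look for another cause.

Spend most of your care on choosing the helper. In knockout leaves, infiltrate each NRC with and without your sensor. Pepper NRC2 is the natural first candidate, but accept it only if both patches stay green. Helpers from the donor can also trigger unwanted death, and the evidence for this strategy is slim, so trust your own pilot. Then prove that the helper is active by combining it with a known compatible sensor and effector.

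For the screen, give every knockout spot the sensor, that helper and a single nematode effector. Start at OD600 0.2 and score on the third day. Sensor and helper without effector must remain green, while the known pair with helper must die. Repeat each hit with an unrelated sensor and the same helper, expecting no death.

If your peppers tolerate agroinfiltration, you can shorten the job by screening the effectors in them first and carrying forward those that kill only the resistant accession. Co-expressing sensor and effector in the susceptible pepper offers another way around the background death.

Finally, challenge stable transformants with nematodes, since recognition in a leaf does not establish protection in roots.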